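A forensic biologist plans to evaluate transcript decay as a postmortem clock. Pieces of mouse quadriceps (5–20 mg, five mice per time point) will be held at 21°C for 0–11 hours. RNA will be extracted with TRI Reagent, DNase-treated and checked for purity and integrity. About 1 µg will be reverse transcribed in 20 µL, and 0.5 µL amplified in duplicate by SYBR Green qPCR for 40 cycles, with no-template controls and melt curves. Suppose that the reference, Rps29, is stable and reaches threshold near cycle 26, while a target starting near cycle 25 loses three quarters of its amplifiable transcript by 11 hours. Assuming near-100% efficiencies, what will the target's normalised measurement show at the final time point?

Let's follow a target transcript. It sits in a small piece of muscle that is running out of oxygen and ATP, while nucleases gradually cut it. By 11 hours, only one copy in four still spans our amplicon. TRI Reagent then denatures those nucleases, so with prompt homogenisation we preserve the state we wanted. The survivor is reverse transcribed alongside Rps29, and shared differences in recovery cancel.

Could genomic DNA, which outlasts RNA, hide the loss? It first has to escape phase separation and then survive DNase. Each reaction receives about 25 ng of RNA equivalent, so even 1% DNA contamination supplies only roughly 80 copies of a single-copy gene, appearing around cycle 31 or later. Our depleted target appears at 27, making that a contribution of about 6% at most. DNA would need to amplify near cycle 28–29 to distort the result seriously, which is unlikely after both treatments. A no-reverse-transcriptase control would confirm this, including for Rps29 pseudogenes, as no-template controls cannot.

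We therefore expect the target to move from cycle 25 to about 27 while Rps29 stays near 26. ΔCt rises from −1 to +1, giving a ΔΔCt of +2 and a normalised level of about 0.25 relative to time zero.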